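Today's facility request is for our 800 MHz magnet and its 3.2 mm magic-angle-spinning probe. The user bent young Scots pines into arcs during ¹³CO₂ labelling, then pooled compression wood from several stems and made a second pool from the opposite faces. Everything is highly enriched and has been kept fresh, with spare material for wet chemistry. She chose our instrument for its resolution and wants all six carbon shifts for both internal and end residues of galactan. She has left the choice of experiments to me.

Ordinarily I would select galactan by its mobility, using direct-polarisation INADEQUATE and rapid recycling, but even fresh compression wood holds its galactan in a relatively immobile, disordered state. The lines are broad, they overlap cellulose, and the bond-by-bond walk breaks off. Cross polarisation (CP) does not make INADEQUATE complete either. Nor will our bigger magnet remove the problem, since a spread of shifts caused by disorder stays just as wide in ppm.

Experience here covers only a narrow range of pine material, so I will begin by comparing 1D CP with direct polarisation at 2 s and 20 s. If sharp galactan lines are favoured at 2 s, I can keep my usual experiment.

If the carbohydrates stay broad, both pools get the same CP proton-driven spin diffusion experiment with 30 ms mixing. I will start at room temperature with 12 kHz spinning, a 1 ms ramp, a 2 s delay and roughly 7 ms of indirect evolution. These settings suit 600 MHz, so I must check where sidebands fall and whether transfer reaches the whole residue at our field. Jumping to 400 ms would let adjacent polymers in.

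I will apodise both datasets with 50 Hz exponential broadening directly and a squared sine bell indirectly. Then I will cut through galactose C4, at 78.5 ppm for internal residues and 69.5 ppm for ends, and compute compression slice − k × opposite slice. This strips away much of the overlapping wall signal. Cellulose at 89 ppm sets the initial k, and any peak that shifts as I adjust k gets dropped.

Both differences must look like complete galactose residues. For internal ones I expect broad C1 around 105 ppm, C2, C3 and C5 between 72 and 76 ppm, and C6 around 62 ppm.

Finally, I will ask her to confirm enrichment by sugar analysis on the spare wood. The difference intensities cannot give concentrations, as the reference pool contains some galactan and has a different polymer composition.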